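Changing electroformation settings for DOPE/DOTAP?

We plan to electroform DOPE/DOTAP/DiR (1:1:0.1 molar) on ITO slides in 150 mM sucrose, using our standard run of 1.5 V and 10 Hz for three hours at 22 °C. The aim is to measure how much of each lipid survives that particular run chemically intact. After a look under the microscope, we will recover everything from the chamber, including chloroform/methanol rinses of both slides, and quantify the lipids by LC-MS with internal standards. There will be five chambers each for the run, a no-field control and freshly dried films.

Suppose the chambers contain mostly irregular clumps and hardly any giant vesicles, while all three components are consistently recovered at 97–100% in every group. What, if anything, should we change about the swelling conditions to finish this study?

Clumps are not surprising with this mixture. DOPE favors nonlamellar structures, and with this much charged lipid and a sizable load of bulky DiR, there is no guarantee that the film will swell into neat giant vesicles. But you are measuring how much lipid survives a particular run, and that measurement does not require vesicles.

The ITO is an electrode as well as a support, so it could drive oxidation of the oleoyl chains or the dye, and three hours in water gives ester hydrolysis some opportunity. DiR also absorbs light and could bleach or promote oxidation during your look under the microscope. Any substantial damage of those kinds would reduce the amount of the parent molecules seen by LC-MS. Recovery of 97–100%, matching both the no-field chambers and the fresh films, says that little occurred.

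The measurement itself looks well protected. Cationic DOTAP tends to stick to oxide surfaces, and sampling only the suspension could miss both that material and the clumps, but you collect everything and rinse both slides. Sucrose can suppress ionization, but the internal standards are there to correct for that, and it would take quite a coincidence for an analytical bias to cancel real losses of all three components across five chambers.

You could argue that lipid buried in clumps is less exposed than lipid in thin, well-swollen layers. That may be true, so the result should not be extended to a different protocol that produces good vesicles. However, clumping is part of what your standard run does to this composition. Changing the voltage, frequency, temperature or medium to improve the appearance would mean measuring survival under a different treatment from the one you set out to test.

I would change nothing, and I am confident of that for your stated aim. Finish the study as designed and report that all three components were recovered at least 97% intact, with no detectable loss attributable to the field, under conditions that gave mostly irregular aggregates and few giant vesicles.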